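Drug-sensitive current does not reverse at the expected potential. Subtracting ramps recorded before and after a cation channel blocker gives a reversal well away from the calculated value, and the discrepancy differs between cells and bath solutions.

The likeliest cause is that something besides the target current changes between the two ramps. Subtraction counts any seal drift or rundown as drug-sensitive current, and when the true difference is small, a few picoamps can move its reversal a long way. With a 0.2 nS conductance, a 4 pA error shifts it by 20 mV.

The quickest check is to subtract two sets of control ramps separated by the usual drug application time. If the residual rivals your signal, drift is the problem. Apply the drug faster, average five to ten ramps per condition, and bracket it with control and washout where possible. Reject cells whose series resistance changes by more than about 20%.

Next, suspect that the blocker affects several conductances, whose proportions vary between cells and baths. Gadolinium, for example, also blocks calcium channels. In neocortical neurons, it can also block an outward current recruited by low divalents, which pulls the apparent reversal of the sodium leak negative, so in that case measure near −100 mV, where contamination appears minimal. More generally, a reversal pulled negative suggests potassium current, while an inward hump around −20 to +10 mV suggests calcium current. Use a cesium internal, TTX and appropriate potassium and calcium channel blockers throughout, and ramp downward after a depolarized hold to inactivate voltage-gated channels.

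An offset that is consistent within each bath points instead to voltage error. Junction potentials are around 10 to 15 mV with methanesulfonate or gluconate internals, and a bare silver chloride ground shifts when bath chloride changes. Correct for each solution, use a 3 M KCl agar bridge, and check the pipette offset after each cell. Series resistance matters if total current is large, since 500 pA through 20 MΩ costs 10 mV.

Also check the prediction itself. A mixed cation channel needs the GHK equation with all permeant ions, including cesium and the sodium added with ATP and GTP.

If the reversal still wanders, measure the current at a fixed negative potential and test its dependence on sodium by NMDG substitution. Confirm its identity with an unrelated blocker or knockdown.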